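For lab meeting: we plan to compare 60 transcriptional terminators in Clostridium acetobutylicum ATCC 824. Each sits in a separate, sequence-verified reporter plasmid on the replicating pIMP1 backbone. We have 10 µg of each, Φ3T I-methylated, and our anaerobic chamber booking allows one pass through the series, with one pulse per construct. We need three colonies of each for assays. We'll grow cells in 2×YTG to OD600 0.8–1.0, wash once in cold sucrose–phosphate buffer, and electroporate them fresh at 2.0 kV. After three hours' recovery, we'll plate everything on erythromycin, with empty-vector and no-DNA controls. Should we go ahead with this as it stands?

The first thing that could defeat a single pass is restriction, since Cac824I destroys unprotected DNA entering ATCC 824. Your Φ3T I methylation protects those sites, and pIMP1 replicates in this strain, so you aren't relying on a rare integration event. The growth stage, buffer and recovery time are conventional, and 2.0 kV is appropriate assuming the usual 0.4 cm cuvettes.

The constructs will also differ in how long their cells wait before the pulse. At one to two minutes each, the last aliquot will sit for an hour or two longer than the first, and competence may decline even when the cells are cold and anaerobic. What matters is whether that could leave you with fewer than three colonies. From memory, methylated plasmids of this type give around a thousand transformants per microgram or more. Even at a tenth of that, 10 µg would give about a thousand colonies when everything is plated, and a further tenfold loss along the queue would leave about a hundred. That comfortably absorbs variation between DNA preparations too. An arc could cost you an individual construct, but a wash of a well-drained pellet and DNA in low-salt solution make that an ordinary, small hazard.

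Could waiting time or transformation efficiency bias the comparison itself? It could if colony number were the readout, but you will assay cultures grown from established colonies, many generations after the pulse. By then, the cold exposure will be long past and the original methylation diluted out. Occasional clonal oddities should show up as disagreement among your three colonies, while the no-DNA plate will reveal background growth on erythromycin and the empty vector will give you the reporter baseline.

The yield estimate is approximate, but you need so few colonies that the risk of an incomplete or biased series is low. Go ahead as planned.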